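A cutoff designed for typical examples makes its mistakes among the faint ones. Software comparing bacterial genomes may treat any short sequence seen fewer than five times as an error. When sequencing is shallow, real sequences fall below that line too, and different isolates look misleadingly alike.

Cell biologists meet the problem when they count only visible growths from single mammary cells. Progenitors that make tiny clones are scored as absent, although replating the apparently empty wells reveals them. In each case, little is mistaken for none.

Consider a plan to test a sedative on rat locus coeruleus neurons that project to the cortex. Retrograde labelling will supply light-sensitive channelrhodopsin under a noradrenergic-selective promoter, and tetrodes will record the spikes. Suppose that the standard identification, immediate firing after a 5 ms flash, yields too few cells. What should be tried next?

Immediacy is another cutoff on strength. Like a sparse sequence or a tiny clone, a neuron with little channelrhodopsin falls short, because it charges slowly. A third to a half of responsive cells may be missed, and the labelling wrongly written off.

Relaxing a cutoff can admit impostors, but these neurons appear to inhibit their neighbours, so cells excited only by long pulses should count as tagged. Try twenty 1 s pulses at about 20 mW, 20 s apart, accepting consistent rate increases with unchanged spike shapes. Because laboratories report mixed results, verify that only noradrenergic cells express the protein and that light alone does nothing in animals lacking it.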